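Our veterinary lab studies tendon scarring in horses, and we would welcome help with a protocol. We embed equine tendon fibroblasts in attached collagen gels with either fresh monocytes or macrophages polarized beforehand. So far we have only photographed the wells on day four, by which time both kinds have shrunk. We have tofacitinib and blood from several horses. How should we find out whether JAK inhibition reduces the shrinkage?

Build the experiment around when the drug is added, and above all include gels that start without it. In fibroblast–monocyte gels, tofacitinib at casting can appear useless while addition a day later stops most contraction. TGF-β receptor inhibitors can show the reverse. The evidence is slim and may not transfer to horses, so locate your own window.

1. Photograph untreated gels at least daily to find when each culture starts shrinking. Monocyte gels typically begin at around two days, but polarized macrophages may have finished by then.
2. In 48-well plates, cast 250 µL drug-free gels, starting with about 200,000 fibroblasts and one million monocytes. Keep your usual macrophage number. After 1 h at 37°C, add 750 µL medium and start the clock, leaving the gels attached.
3. For every horse, prepare triplicates for vehicle, immediate dosing and delayed dosing. Include fibroblasts alone, which should not contract, and co-cultures given 5 µM SB-505124 immediately as the expected inhibition control.
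4. Stagger the delayed additions across each lag. If the monocyte lag is two days, make 24 h your primary comparison. Macrophage gels will probably need earlier times too.
5. Deliver 10 µL of 100 µM tofacitinib into the existing medium, giving about 1 µM with the gel counted. Fresh medium would remove secreted signals. Give the other wells vehicle each time, and confirm that vehicle gels have not yet begun shrinking.
6. Add a group dosed both immediately and later. It helps distinguish waning drug from consequences of early exposure, but cannot stand in for the delayed group.
7. At an endpoint chosen from step 1, calculate percent contraction as 100 × (uncontracted area − final area) / uncontracted area. Average the triplicates and compare each schedule with vehicle, paired by horse.
8. If no schedule works, confirm that the drug suppresses phospho-STAT3 in companion gels before reporting a negative.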